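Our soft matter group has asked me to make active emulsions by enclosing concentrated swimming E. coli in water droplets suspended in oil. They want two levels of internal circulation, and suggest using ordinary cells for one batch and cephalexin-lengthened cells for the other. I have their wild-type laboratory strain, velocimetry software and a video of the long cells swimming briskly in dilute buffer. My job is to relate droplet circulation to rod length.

Dense flow reflects adhesion as well as shape, and cephalexin elongation can make cells expressing Antigen 43 aggregate much more. A dilute video cannot reassure me about that.

I will look for clusters in both batches, using my most crowded, oldest droplets. If that adhesin is causing any, I will make both batches from Δflu, after confirming parent-like collective motion and chemotaxis without the drug, and normal, unclumped swimming with it. Only dispersed batches can tell me about length, and at equal volume fraction the longer rods may well circulate no more strongly.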